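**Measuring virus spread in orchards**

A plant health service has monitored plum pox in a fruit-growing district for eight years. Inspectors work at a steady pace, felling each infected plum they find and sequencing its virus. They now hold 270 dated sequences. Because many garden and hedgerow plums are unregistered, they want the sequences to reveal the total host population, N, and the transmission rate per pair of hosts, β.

The work is best divided between two methods. BEAST2 v2.1.3's birth-death SIR model handles removal and sampling rates well, but under default priors even converged runs may return five times the true N and a tenth of the true β. Approximate Bayesian computation with a tree-shape kernel has the opposite strengths.

To apply it, date a rooted maximum-likelihood phylogeny. For each candidate parameter set, simulate ten phylogenies and randomly prune them to matching size. Ladderize every phylogeny and divide its branch lengths by their mean.

Similarity K adds up Δ = 0.35·exp(−d²/2)(1 + Δleft)(1 + Δright) over internal-node pairs from two phylogenies, with d² the summed squared differences of child branch lengths. Tips and unmatched configurations contribute nothing. The candidate's score k is the average of K(A,B)/√[K(A,A)K(B,B)]. Under flat priors, accept symmetric moves with probability min(1, exp[2(k_new − k_old)/τ]) for 10,000 iterations t, with τ = 0.01 + 0.01·exp(−0.0025t).

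Not every laboratory finds this bias, so measure each method's error on simulated orchard alignments. Consider also whether local aphid movement violates the assumption of homogeneous mixing.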